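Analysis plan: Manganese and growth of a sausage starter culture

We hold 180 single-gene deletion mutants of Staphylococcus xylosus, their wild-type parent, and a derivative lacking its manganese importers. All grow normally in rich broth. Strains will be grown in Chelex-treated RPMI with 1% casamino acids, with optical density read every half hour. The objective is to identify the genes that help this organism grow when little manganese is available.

The limited condition will omit iron and zinc as well as manganese. Restoring everything except manganese could produce false negatives, because 1 µM iron can be enough to rescue a sensitive mutant. Iron may substitute in some enzymes, although that explanation is untested. Evidence for masking comes from one gene in another species, so we will check for it directly.

1. The treated medium will receive only 1 mM MgCl₂ and 100 µM CaCl₂. Overnight precultures will use this base and be diluted 1:100.
2. Each strain will be grown in five conditions: base, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three metals together.
3. A pilot will include wild type and, if obtainable, a known sensitive mutant, since wild type cannot expose masking by itself. If wild type barely grows, we will titrate in the smallest workable supplement and confirm that the mutant's defect persists.
4. For each condition, we will calculate R = mutant growth / wild-type growth from blank-corrected optical density before the plateau.
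5. Candidates must have R below one in the base and closer to one with manganese. Rescue by iron will not disqualify them.
6. Because the base is short of several metals, we will test specificity separately. Each candidate deletion will be moved into the importer-deficient strain and compared with that parent. A worsened defect will support a manganese link, and this background may also expose weak phenotypes.
7. We will measure cellular manganese and a starvation reporter. Lower content will suggest impaired uptake, whereas unchanged content with a stronger signal will suggest increased demand.
8. Hits will be retested on different carbon sources and under oxidative stress, since these can alter or even reverse a phenotype.

We will report all five ratios for each candidate and flag those that an iron supplement would have hidden.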